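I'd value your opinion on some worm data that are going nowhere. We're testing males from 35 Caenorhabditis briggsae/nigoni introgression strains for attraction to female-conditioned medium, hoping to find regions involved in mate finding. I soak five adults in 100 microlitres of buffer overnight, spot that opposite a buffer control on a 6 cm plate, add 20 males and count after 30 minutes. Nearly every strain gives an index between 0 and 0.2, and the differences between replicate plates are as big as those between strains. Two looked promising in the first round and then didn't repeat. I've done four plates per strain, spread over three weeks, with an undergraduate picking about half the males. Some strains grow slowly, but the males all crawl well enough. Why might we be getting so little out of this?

Most likely your conditioned medium is barely attractive, leaving you comparing noise. Check the source animals first. Briggsae hermaphrodites make little attractant and mated females make much less than virgins, so use nigoni females isolated as L4s and soaked as young adults.

The next suspect is the readout. The attractant is partly volatile, and males can visit and leave within 30 minutes. Use fresh medium or single-use frozen aliquots, spot it just before starting, and add 1 microlitre of 1 M sodium azide to both spots to trap arrivals.

Male condition could add further scatter. Pick L4s by stage, given the growth differences, and hold them overnight without mates. Check your existing data for picker and day effects.

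Before screening again, test pure nigoni and briggsae males against your current medium and virgin preparations at five and 25 females per 100 microlitres, with six plates each and buffer-only controls. I'd want nigoni repeatedly around 0.5 or above. If it gets there, pool one large batch and rerun with about eight plates per strain, including parents daily. If it doesn't, try timing individual males' stays in the spot. Should both parents respond equally well, there may be few large differences to map.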